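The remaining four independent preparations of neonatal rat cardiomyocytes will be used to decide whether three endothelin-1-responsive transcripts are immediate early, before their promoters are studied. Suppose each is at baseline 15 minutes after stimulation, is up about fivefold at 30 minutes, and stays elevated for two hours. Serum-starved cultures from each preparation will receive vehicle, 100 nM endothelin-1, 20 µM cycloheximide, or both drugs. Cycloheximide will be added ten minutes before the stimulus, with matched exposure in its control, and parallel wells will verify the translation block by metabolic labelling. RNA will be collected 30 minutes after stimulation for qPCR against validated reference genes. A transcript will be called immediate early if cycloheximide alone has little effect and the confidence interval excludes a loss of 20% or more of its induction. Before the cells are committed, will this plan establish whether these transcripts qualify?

An immediate early transcript is induced without new protein synthesis, so the test depends on translation being blocked while there is an induction to lose. Ten minutes is a short pretreatment, but cycloheximide acts within minutes, and metabolic labelling will verify the block. The harvest time also suits these transcripts. At 15 minutes I would have nothing to measure, whereas at 30 minutes I have a fivefold rise, with little time for toxicity or later waves of regulation.

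Could cycloheximide supply a signal that replaces the one it abolishes? It can activate stress kinases and stabilize short-lived messages, so a protein-dependent transcript might stay high and be wrongly accepted. Either action should generally also raise the transcript in the matched cycloheximide-only wells, and my rule withholds the call if that happens. An effect confined to stimulated cells remains conceivable. But the inducing protein would have to be made and act within half an hour, and cycloheximide would then have to restore nearly all of the lost response by another route. I consider that combination unlikely.

Because promoter work follows, I also care whether endothelin-1 might simply be slowing RNA decay. With synthesis unchanged, a fivefold rise between 15 and 30 minutes would require a resting half-life under about three minutes, even if decay stopped completely. Increased transcription is much the more plausible explanation.

Four preparations may give a wide interval, particularly against a margin of 20%, which is about a third of a PCR cycle. Each preparation receives all four treatments, however, so differences between preparations largely cancel. Remaining noise would tend to deny a transcript the label, and I would read an interval straddling the margin as unresolved. It would not show that the transcript is a secondary response.

I will commit the cells to the plan as written. I cannot promise a decisive interval for all three transcripts, but I would be confident in calling any that meet both criteria immediate early and moving on to their promoters.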